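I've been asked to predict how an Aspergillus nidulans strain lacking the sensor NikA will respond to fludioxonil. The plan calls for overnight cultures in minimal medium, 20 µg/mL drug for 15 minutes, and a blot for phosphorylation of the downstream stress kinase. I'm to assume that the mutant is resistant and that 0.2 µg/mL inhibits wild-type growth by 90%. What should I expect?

We would be taking away one input, pushing hard, and looking only at the far end of the pathway. A hard push can recruit inputs that a gentle one leaves idle, and those cover for the missing part. I remember that mouse nerves need two ion channels to release a peptide in 10 mM lidocaine, yet release it without them in 30 mM.

Our dose is 100 times the growth-inhibiting concentration, or IC90. If the sensor is covered for as those channels are, the mutant's band will strengthen and we'll wrongly write NikA off.

In A. fumigatus, signaling can require NikA at 1 and 10 times the IC90 yet partly bypass it at 100 times, despite resistance. The mechanism is unknown and the threshold isn't universal, so for our species I only suspect a partial response. I won't promise a flat one.

I'll confirm our IC90, then give both strains vehicle and 0.2, 2 and 20 µg/mL, comparing each with its own baseline. A bypass should show up as a mutant response confined to the upper end. I'll judge dependence at the lowest doses that clearly activate wild type.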